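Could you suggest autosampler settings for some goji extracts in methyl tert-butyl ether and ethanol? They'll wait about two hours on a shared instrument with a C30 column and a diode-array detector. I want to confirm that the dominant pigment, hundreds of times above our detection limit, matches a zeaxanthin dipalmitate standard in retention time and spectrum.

The wait made me pause, because routine cold storage can deplete one constituent while sparing others. Frozen yeast membranes, for instance, lose proton pump activity while other enzymes carry on. Your ester loses about a tenth of its signal per hour at 10 °C, probably by crystallizing, which is why quantitative work needs 20 °C and an antioxidant.

To mislead you, though, that loss must affect something your conclusion rests on. You're asking about identity. Whatever stays dissolved has the same retention time and spectrum, and after two hours you'll have plenty. Leave the tray at its usual cool setting and run your standard alongside.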